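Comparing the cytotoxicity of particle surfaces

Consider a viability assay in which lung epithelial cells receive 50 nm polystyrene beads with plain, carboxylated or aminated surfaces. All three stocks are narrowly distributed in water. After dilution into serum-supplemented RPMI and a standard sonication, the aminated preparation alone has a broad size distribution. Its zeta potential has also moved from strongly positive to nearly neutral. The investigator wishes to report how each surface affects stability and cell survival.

A quick report would call the aminated beads unavoidably aggregated by serum, and might credit their surface with effects really due to an altered delivered dose. Yet sonication can produce these aggregates at settings that disperse the other types well. With vortexing alone, aminated beads can remain largely single at first despite their lost charge.

To separate handling from medium, make fresh dilutions and divide each in two. Vortex one part and sonicate the other, then immediately measure both, and a medium blank, by dynamic light scattering. Broadening confined to the sonicated part means sonication should be dropped. If both are broad, examine the stock, concentration and medium.

Select the mildest treatment that consistently yields one main peak near the bead diameter and a polydispersity index of about 0.2 or less. A fair comparison requires matching dispersions, even when treatments differ. Confirm them by electron microscopy.

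Prepare aminated beads just before use and measure again when exposure ends, since they cluster gradually. The mechanism is unknown and the evidence limited, so repeat this check for each new system.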